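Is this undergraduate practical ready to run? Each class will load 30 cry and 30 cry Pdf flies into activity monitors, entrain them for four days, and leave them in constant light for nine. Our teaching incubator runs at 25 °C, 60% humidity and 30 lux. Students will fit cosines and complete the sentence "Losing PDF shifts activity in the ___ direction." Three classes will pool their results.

Not quite. The worksheet asks for a general rule, while every class tests the same surroundings. When a mutation alters sensitivity to those surroundings, everyone can get the same answer and still draw the wrong rule, because nobody varies the thing on which it depends.

With your dim lamps, students will probably write "later". Under bright ones, they would probably write "earlier". Flies without CRY still see, and when they also lack PDF, their activity phase depends strongly on light intensity, while that of the cry controls scarcely changes. There is no settled explanation.

Give each class a different intensity, roughly 30, 300 or 1,000 lux, checked with a meter at the tubes. Each needs both genotypes, the same lamp type and identical entrainment, and you should confirm that the bright tubes stay at 25 °C. Run the levels side by side if you can, and repeat the set, since separate runs can differ by a few hours. Have students fit day two only for phase, because the double mutants lose their rhythm after four or five cycles. Then change the worksheet to "At ___ lux, cry Pdf flies peaked ___ hours before/after controls", and ask whether the sign agrees across all three levels before anyone assigns a direction to PDF loss.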